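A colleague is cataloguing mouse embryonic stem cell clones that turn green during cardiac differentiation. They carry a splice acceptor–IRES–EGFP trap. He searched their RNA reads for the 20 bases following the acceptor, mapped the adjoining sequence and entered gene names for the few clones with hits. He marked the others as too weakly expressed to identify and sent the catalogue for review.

This catalogue could label well-expressed traps as weak and present rare isoforms as typical. Cells can stay green while splicing into a cryptic acceptor immediately before EGFP, discarding both the IRES and his search sequence. He should repeat the search in both orientations with a genome-absent string from EGFP's coding start, keeping pairs whose mate also matches EGFP. He should then walk upstream to where each read departs from the vector, clip the vector bases and map the rest. A mouse donor joined after a vector AG identifies the acceptor actually used.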